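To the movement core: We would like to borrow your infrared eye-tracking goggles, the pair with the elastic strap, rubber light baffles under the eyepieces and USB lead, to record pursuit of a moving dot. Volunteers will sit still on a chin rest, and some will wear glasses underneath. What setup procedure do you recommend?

Slippage during head movement is the usual concern with goggles, but your chin rest largely removes it. We would look at the clearance between the glasses and the rubber. When a stiff object meets a floppy one beside a lamp, the floppy one can become a shade, leaving a camera too little light.

If frames lift our baffles over the illuminators, you could lose good volunteers as apparently untrackable. That is probably what happens in some failed calibrations on the Vive Pro Eye, whose flaps can cover the illuminators without blocking the view. Turning them down and warming that headset generally gets glasses wearers through.

We can only suspect the same of these goggles, so first fit them over glasses and inspect the baffles and illuminators. If they overlap, fold the baffles away at each fitting. Warm the goggles until nothing mists, calibrate with glasses on, and measure accuracy and precision, which may still be worse. After any failure, check baffles and fog and refit before excluding anyone.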